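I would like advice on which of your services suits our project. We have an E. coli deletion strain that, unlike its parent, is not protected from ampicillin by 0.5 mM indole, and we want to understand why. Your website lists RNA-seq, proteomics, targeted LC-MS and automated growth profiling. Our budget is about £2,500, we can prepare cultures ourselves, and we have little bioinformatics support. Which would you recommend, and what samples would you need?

We would recommend RNA-seq with analysis included, after an indole titration in your own laboratory, since your mutant may still be protected at a lower or higher dose. Such shifts can occur in Pseudomonas but are less certain in E. coli. RNA-seq gives the broadest view of how the strains respond differently to indole. Twelve samples is a realistic target for your budget, subject to a quote covering rRNA depletion, sequencing and analysis.

1. Confirm the phenotype first. Measure both strains' ampicillin MICs and choose doses giving similar killing. Spot dilutions on agar with 0, 0.1, 0.25, 0.5 and 1 mM indole, with and without ampicillin, checking that indole alone does not inhibit the mutant. Box each concentration separately, as the vapour also protects. If nothing protects, try 0.05 and, if tolerated, 2 mM. Reproducible protection at any dose means the gene is not strictly required. Complement the deletion if you can, since a secondary mutation would make the sequencing misleading.
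2. Prepare parent and mutant, each with 0.5 mM indole or matched solvent, in three independent replicates. If the mutant's protective dose has shifted, add that dose for both strains (18 samples, budget permitting). Leave out ampicillin, as lysis would obscure the response.
3. Use the medium and temperature in which you see protection. Split cultures at about OD600 0.3, treat for your usual pretreatment time (or 30 minutes), and harvest straight into RNA stabiliser. Test the remaining culture for protection, so you know the sequenced cells showed the effect.
4. Aim to supply at least 1 µg of DNase-treated RNA per sample, with an integrity number above 7, on dry ice. Please confirm these requirements with us before extracting, and freeze spare pellets.
5. Request about 10 million reads per sample and a strain by treatment interaction analysis, with annotated gene lists and pathway summaries. This identifies the genes whose indole response depends on your deleted gene at the dose tested.

Growth profiling is the better first purchase if protection is modest or the mutant grows poorly. Targeted LC-MS is preferable if the gene suggests altered indole production or transport, and proteomics if it encodes a protease or chaperone, although replicated proteomics may stretch your budget.

Bear in mind that E. coli makes its own indole in LB, reaching around 0.5 mM in stationary phase, so wash the inoculum and keep densities low. If you send us the gene name, medium and survival data, we can finalise the design and quote.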